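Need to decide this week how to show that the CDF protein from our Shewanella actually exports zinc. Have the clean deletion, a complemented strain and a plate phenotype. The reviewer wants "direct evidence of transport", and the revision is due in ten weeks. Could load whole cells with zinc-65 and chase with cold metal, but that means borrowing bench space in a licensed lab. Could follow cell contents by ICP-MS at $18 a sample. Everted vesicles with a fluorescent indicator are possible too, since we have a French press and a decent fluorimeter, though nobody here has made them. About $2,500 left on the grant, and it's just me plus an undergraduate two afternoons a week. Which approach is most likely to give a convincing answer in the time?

I'd do a whole-cell efflux time course by ICP-MS, loading with enriched zinc-67 or zinc-70 and chasing with ordinary zinc. That gives you the logic of the zinc-65 experiment at your own bench, and it measures export, whereas total zinc content alone could reflect altered uptake. Ask the facility this week about isotope measurements and turnaround, and get a quote for a few milligrams of label.

Grow all three strains in defined medium with a zinc level the deletion tolerates, to induce the transporter. Load for about 30 minutes with 10 to 50 µM label, wash, and resuspend in aerated medium at 30 °C with lactate and a tenfold excess of ordinary zinc, if tolerated. Check that first by finding each strain's half-inhibitory zinc concentration in this medium, and keep the chase to roughly a tenth of the deletion's value, using less label or a 100 µM EDTA chase if necessary. A stronger chase may overload the deletion and slow label loss by inhibiting the cells or diluting the label inside, exaggerating the export defect. Sample at 0, 2, 5, 15 and 30 minutes, wash quickly with cold buffer containing 1 mM EDTA, and digest in trace-metal-grade nitric acid. Plot the fraction of excess label retained, normalized to protein, because the deletion will probably load more.

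Spend about 20 samples on a pilot in the first three weeks. The same readings give total zinc, so try a weaker chase if that soars in the deletion. Three strains, five times and three cultures then take 45 samples, and another 30 cover blanks, a cold chase and a few supernatants to show that the label appears outside. That totals about $1,700, leaving money for isotope and a few repeats. Aim to finish by week seven, with the undergraduate preparing media and acid-washed tubes. Slower release in the deletion, restored by complementation, should satisfy most reviewers, especially if viability is unchanged.

Zinc-65 is the better choice if the licensed lab already has the isotope and can authorize you within two weeks, since same-day counts make troubleshooting much faster. Ask now so that it is available as a fallback.

Everted vesicles provide the most direct evidence, but leaky preparations and indicator artifacts could consume all ten weeks. I'd attempt them only if the reviewer insists on a cell-free system, which is worth asking the editor now, along with the possibility of an extension.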